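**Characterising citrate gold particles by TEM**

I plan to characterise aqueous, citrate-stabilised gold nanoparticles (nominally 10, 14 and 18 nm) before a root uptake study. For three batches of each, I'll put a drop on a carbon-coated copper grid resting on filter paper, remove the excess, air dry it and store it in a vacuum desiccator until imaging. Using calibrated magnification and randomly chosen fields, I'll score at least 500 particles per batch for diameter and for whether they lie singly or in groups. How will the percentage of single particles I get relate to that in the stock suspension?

Your percentage will probably underestimate the single particles in the stock, perhaps greatly, and there is no reliable correction factor. As the remaining film evaporates, capillary forces pull particles together, while the rising salt concentration screens the citrate charge that kept them apart. Even a fully dispersed suspension can therefore dry into pairs, chains and rafts, which you cannot reliably distinguish from existing aggregates. Random fields and 500 particles improve precision, but every grid carries this bias, and it can vary with particle size and concentration.

Use TEM for core diameter and shape. Assess aggregation in the liquid by dynamic light scattering and UV-visible spectroscopy, or use cryo-TEM if you need an actual count of singles.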